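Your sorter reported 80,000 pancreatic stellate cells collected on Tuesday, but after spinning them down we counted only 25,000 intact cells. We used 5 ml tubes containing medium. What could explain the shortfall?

My best bet is that most were lost during collection and spinning. The sorter counts the droplets it decides to deflect, not intact cells arriving, and recovering 50 to 70% after a spin is common. Your 31% is low, but should be fixable.

These are the causes I'd consider, likeliest first:

- Cells stuck to the tube or left with the supernatant. A pellet of 80,000 is barely visible, and lipid-rich stellate cells sediment poorly. Use polypropylene tubes precoated with serum or BSA, containing 1 ml of medium with 20% serum. Spin at 400 to 500 g for ten minutes in a swinging bucket with a gentle brake, and pipette off the supernatant, leaving 100 µl.
- Cells broke during or after sorting. Use a 100 µm nozzle at about 20 psi, or 130 µm for large activated cells. Keep the tubes cold, add 25 mM HEPES and mix occasionally, since sheath layers on top of the medium.
- Some events were never intact cells. Pancreatic digests contain plenty of autofluorescent debris, so add a viability dye and a cell-permeant DNA stain, choosing colours clear of any retinoid signal.
- Droplets were empty or missed the liquid. Have the drop delay checked and the side stream aimed at the centre of the medium.

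To tell these apart, sort 20,000 cells into a small volume and count before and after spinning, weighing the tube to get the true volume. A good first count implicates the spin. If it is already low, sort 100 beads onto a slide and count them. Missing beads point to sorter setup, while full recovery points to fragile cells or debris. Count at least 100 cells each time, because 25,000 in 1 ml gives only two or three per large haemocytometer square.

If losses persist, skip the spin. Sort straight into the culture well and change the medium after attachment, or into lysis buffer for RNA.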